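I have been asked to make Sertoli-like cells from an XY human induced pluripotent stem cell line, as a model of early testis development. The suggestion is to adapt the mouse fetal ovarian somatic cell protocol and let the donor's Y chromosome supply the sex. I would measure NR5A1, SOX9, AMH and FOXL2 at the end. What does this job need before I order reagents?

First, I can't count on the Y chromosome. XY mouse embryonic stem cells come out of this protocol female-like, with high Foxl2, incomplete Amh induction and almost no Sertoli-like cells. My instinct would be more FGF9, but even 100 ng/mL makes no notable difference. The cause might be weak Sry expression or lingering WNT activation. What does shift the mouse cells toward male is the WNT inhibitor IWR1.

Whether that carries over to human or induced pluripotent cells is unknown, so mine will be a pilot, with the mouse doses and timing as starting points.

1. I will aggregate epiblast-like cells, call that day 0, and follow the ovarian protocol until day 4. CHIR99021 stays at 14 μM for the first two days, since the mouse cells need that early WNT activation to induce Nr5a1.
2. I can use 10% or 15% KnockOut Serum Replacement. The preference for 10% is only anecdotal.
3. The decisive step comes on day 4, when I add 20 μM IWR1 with 20 ng/mL BMP4 and 2 ng/mL FGF9. Matched wells get vehicle in place of inhibitor. I will order IWR1 itself, as I can't assume other WNT inhibitors work.
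4. On day 8, I will count cells high in both NR5A1 and SOX9, and measure AMH and FOXL2 in NR5A1-positive cells. Counting alone could flatter me, because in mouse a related Pax8-positive lineage shares both markers.
5. Mouse cultures stay mixed, so I should plan to sort PDGFRα-negative cells high for both markers, which means getting reporters.

Sorted cells from one mouse reporter line support spermatogenesis to the haploid stage in cultured testes, but I would have to test function in mine separately.

If the markers don't move, I will check NR5A1 induction and the inhibitor dose. If double-positive cells and AMH rise while FOXL2 falls against vehicle, I will adopt IWR1.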